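Once a response is at full strength, the machinery behind it can deteriorate unseen. Yeast make far more of the carrier Pex7 than they need to move proteins into peroxisomes. A transport mutant can therefore deliver its cargo normally, and shows its defect only when the carrier is cut back.

Similarly, prostate cancer cells on an androgen receptor blocker assemble protective RNA granules late if that receptor is knocked down. You see the lag under gentle stress, whereas harsh stress probably overrides it. Abundant input conceals both faults.

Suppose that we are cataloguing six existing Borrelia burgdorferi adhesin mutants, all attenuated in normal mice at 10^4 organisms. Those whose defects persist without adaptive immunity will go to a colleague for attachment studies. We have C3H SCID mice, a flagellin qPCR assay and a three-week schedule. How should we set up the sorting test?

We will be discarding candidates for succeeding in an easy setting, where even weak performers may reach the top. The inoculum is our carrier supply, or our stress. At the familiar dose, poor colonizers can catch up in SCID mice, probably because burdens saturate, and our colleague would lose good candidates.

So establish the dose in the SCID host itself. Pilot parent and mutants at 10^3 alongside 10^4, requiring reliable parental infection well above the detection limit. Confirm each separation in about ten fresh mice per group, with a complemented strain, and pass those mutants on. List the others as showing no difference at the doses tested, without labelling their genes as immune evasion factors.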